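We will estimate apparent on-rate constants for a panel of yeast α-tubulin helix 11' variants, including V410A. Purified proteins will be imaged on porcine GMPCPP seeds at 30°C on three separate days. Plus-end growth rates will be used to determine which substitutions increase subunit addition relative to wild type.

**Range finding.** Each pure variant will first be titrated from 1.5 to 0.1 µM beside wild type. Assembly-favoring variants can be active yet unmeasurable at wild-type concentrations, so absent growth will not be entered as a zero on-rate.

**Pure variants.** Wherever seeds elongate cleanly, we will regress rate on concentration and compare slopes, even if the ranges do not overlap. The apparent on-rate constant is the slope in µm/min/µM, multiplied by dimers per µm and divided by 60.

**Variants without a range.** V410A may fall here, although that expectation rests on anecdote. These variants will be blended 1:1 with wild type and compared with pure wild type at totals of 0.5, 0.7 and 0.9 µM. Wild type at 0.25, 0.35 and 0.45 µM will test the tentative assumption that it cannot grow below about 0.5 µM. Blended V410A gives roughly twice the wild-type slope, while success with other variants remains an open question.

**Reporting.** A blend will be accepted if it grows and its half control does not. Its constant will be tabulated as a property of the blend.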